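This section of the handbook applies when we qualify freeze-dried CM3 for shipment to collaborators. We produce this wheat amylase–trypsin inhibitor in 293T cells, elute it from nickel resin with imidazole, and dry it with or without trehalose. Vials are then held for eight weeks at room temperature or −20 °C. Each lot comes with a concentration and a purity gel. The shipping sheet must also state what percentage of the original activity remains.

Measure activity by α-glucosidase inhibition. Despite its family name, CM3 from human cells can inhibit neither amylase nor trypsin when fresh, leaving nothing against which to measure a loss. Evidence for α-glucosidase is sparse and may not transfer between enzyme sources, so validate these starting conditions before drying a lot.

1. Exchange samples into assay buffer, or match their additives in the controls, and recheck protein concentration. Imidazole, Tris, glycerol and sugars such as trehalose can interfere with the enzyme.
2. Dilute yeast α-glucosidase to about 0.1 U/mL in 100 mM phosphate, pH 6.8. Adjust it until traces are linear, so that slopes represent rates.
3. Combine 50 µL of enzyme with 50 µL of each CM3 dilution. Hold for 10–15 minutes at 37 °C to allow binding.
4. Start the reaction with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. Stay near or below Km, because excess substrate can hide competitive inhibition.
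5. Subtract no-enzyme slopes to remove background, then calculate I = 1 − (CM3 rate / matched-buffer rate).
6. Require dose-dependent inhibition by fresh CM3, inhibition by acarbose, and none by a mock purification. These establish the baseline and dose range, show that the assay responds, and check for host contaminants. If fresh CM3 fails, test another α-glucosidase source before blaming the lot.
7. Repeat after storage and enter 100 × IC50(fresh) / IC50(stored), since weaker material needs a higher dose. If inhibition never reaches 50%, enter 100 × I(stored) / I(fresh) at one dose where the response is roughly proportional.

This figure does not describe IgE binding or innate immune activity. If folding is in question, examine it separately by circular dichroism, because a negative amylase or trypsin test cannot settle it.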